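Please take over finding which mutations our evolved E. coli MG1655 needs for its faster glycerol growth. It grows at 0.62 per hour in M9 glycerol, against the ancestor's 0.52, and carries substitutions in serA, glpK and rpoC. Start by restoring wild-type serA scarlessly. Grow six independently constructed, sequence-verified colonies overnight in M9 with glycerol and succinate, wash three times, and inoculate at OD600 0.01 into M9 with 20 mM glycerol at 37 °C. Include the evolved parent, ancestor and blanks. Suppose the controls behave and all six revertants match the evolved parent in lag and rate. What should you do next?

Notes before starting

The gap I have to explain is 0.10 per hour, or a doubling time of about 67 minutes against 80. If restoring serA leaves all of it intact, I need to consider whether anything could be making dependent cells look independent.

The overnight medium is my first suspect, since succinate might support a revertant that struggles on glycerol alone. But three washes and dilution to OD600 0.01 leave negligible succinate beside 20 mM glycerol. Stored metabolites and inherited enzyme would be diluted over the five or more doublings that follow, so they could hardly sustain a matching exponential rate. Glycerol in the preculture may already induce the glp genes and soften differences in lag, but the trait I was given is growth rate, and the ancestor still shows its disadvantage.

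Could the revertants have picked up compensating mutations? SerA catalyses the first committed step of serine synthesis, so a damaged allele would impose strong selection in minimal medium. However, I am restoring the functional sequence that MG1655 already grows with, and doing so without a scar. Six independently constructed, verified strains would each need a suppressor that took over and landed exactly on the parental rate, with no extra lag. That is far-fetched.

Redundancy is more plausible. The serA substitution might have helped early in evolution and then been masked by glpK or rpoC. That would change its history, but it would still be unnecessary in the final strain. A tiny benefit could also sit below my resolution without explaining much of the gap. Meanwhile, altered glycerol kinase regulation and altered transcription both offer direct ways to grow faster here.

I am quite sure I can record the serA substitution as dispensable under these conditions. Next I will restore glpK and rpoC, separately and together, in the serA-restored background, and run the same assay to see how much of the advantage each accounts for.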